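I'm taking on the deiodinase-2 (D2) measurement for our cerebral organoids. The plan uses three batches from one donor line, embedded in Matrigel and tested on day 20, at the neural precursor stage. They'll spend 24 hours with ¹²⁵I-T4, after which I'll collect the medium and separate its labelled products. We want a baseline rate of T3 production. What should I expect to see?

I'd be inferring that something was made from its arrival somewhere else. Evidence that far downstream tends to run low, since the process can succeed and its sequel still fail. It's like judging fungal cell fusion by the colonies that follow: mutants that fuse normally can look defective, probably because they arrest afterwards.

The sequel here is T3 surviving and crossing into the medium, and for organoids this young the outcome is known. I should expect no detectable labelled T3, even with D2 working, so my baseline would be a false zero. Precursors may keep the hormone inside, although that's unproven, and their deiodinase-3 (D3) could break it down.

I'll switch to sonicates and put in 10 nM unlabelled T3 to keep D3 occupied. For the pilot, each 200 µL gets 50–100 µg protein, 20 mM dithiothreitol, 100,000 cpm tracer and 1–2 nM T4. After 1–3 hours at 37°C, I'll extract the lot with two volumes of cold methanol, chromatograph it, and report the blank-corrected rate as enzyme capacity.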